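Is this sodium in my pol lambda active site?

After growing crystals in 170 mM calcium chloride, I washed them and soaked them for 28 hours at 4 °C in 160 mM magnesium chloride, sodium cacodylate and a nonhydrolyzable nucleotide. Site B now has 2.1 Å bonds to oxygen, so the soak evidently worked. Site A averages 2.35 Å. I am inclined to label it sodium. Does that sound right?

Best answer: Leftover calcium gives those distances too. It can hold roughly three-quarters of A even when B is entirely magnesium, and even in crystals that have made substantial product.

Try calcium and magnesium sharing A at 0.7 and 0.3 before considering sodium. Match their B-factors to the neighboring oxygens, limit their combined occupancy to one, and refine B separately. Those proportions come from a single crystal form, so confirm convergence from other guesses. An anomalous peak, or positive difference density over your sodium model, would support calcium.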